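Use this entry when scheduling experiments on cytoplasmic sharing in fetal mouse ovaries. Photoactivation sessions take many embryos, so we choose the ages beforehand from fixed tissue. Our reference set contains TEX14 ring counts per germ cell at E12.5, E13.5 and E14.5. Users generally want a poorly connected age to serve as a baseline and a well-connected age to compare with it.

1. Do not choose the baseline from TEX14 counts. TEX14 accumulates slowly, marking around half of bridges at E12.5 and 90% at E14.5. Your "poorly connected" ovaries could be just as connected as the older ones.
2. Stain each candidate age for RacGAP, TEX14 and germ cells. Use z-steps no larger than 0.5 µm, because bridges are small.
3. Hide TEX14 and count RacGAP rings or bars linking two germ cells (B), since requiring both markers drops immature bridges. Verify positions in three dimensions to reject ordinary midbodies and remnants.
4. Count germ cells in that volume (N), then bridges with partial or complete TEX14 (T). Measure T/B yourself, because the expected fractions are thinly supported and may vary with antibodies.
5. Choose ages by connections per cell, 2B/N. If only T/B differs, design the experiment as a comparison of immature and mature bridges, because you have no poorly connected baseline.
6. Keep E12.5 in the live experiment, because staining cannot establish whether RacGAP-only rings are open.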